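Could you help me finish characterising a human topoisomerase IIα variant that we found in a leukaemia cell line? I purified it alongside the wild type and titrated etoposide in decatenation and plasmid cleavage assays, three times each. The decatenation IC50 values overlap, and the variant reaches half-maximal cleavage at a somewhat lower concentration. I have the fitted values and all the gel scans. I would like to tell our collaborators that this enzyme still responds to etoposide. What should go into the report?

Before writing to them, find out how much DNA each enzyme breaks. Etoposide kills by trapping cleavage complexes, and a variant can trap very few while keeping its IC50. Its half-maximal cleavage concentration (CC50) may even fall, since that refers only to its own maximum.

Confirm that enzyme and DNA concentrations matched, drug-free activities were comparable, and both titrations levelled off. From your scans, express linear plasmid as a percentage of input DNA, without rescaling either curve. Fit:

cleavage = baseline + A × c^h / (CC50^h + c^h)

Here c is etoposide concentration, h is the Hill slope, and baseline is that enzyme's drug-free cleavage. Report A(variant)/A(wild type), with uncertainty from your replicates.

If both A and potency hold up, write "sensitive". A severalfold drop in A supports biochemical resistance despite the lower CC50. Describe a modest drop as a partial response, since no cutoff is validated.

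The evidence for this behaviour comes from a few bacterial enzymes, and its frequency in human variants is unclear, so check your conclusion in otherwise identical cells.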